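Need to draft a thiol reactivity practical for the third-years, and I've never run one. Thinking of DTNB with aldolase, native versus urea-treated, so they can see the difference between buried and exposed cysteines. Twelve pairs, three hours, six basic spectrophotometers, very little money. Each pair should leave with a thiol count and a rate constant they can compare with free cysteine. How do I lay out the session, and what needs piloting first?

I would have each pair count thiols in urea, compare native enzyme, and measure rates in separate runs. The main trap is that free cysteine reacts within seconds at pH 8, too fast for hand mixing, so count at pH 8 and do the kinetics near pH 6.

Use rabbit muscle aldolase, which has eight cysteines per 39 kDa subunit. For counts, use 1 mL containing 0.2 mg protein and 0.2 mM DTNB in 0.1 M phosphate with 1 mM EDTA, with or without 8 M urea. With an extinction coefficient of about 14,000 per molar per centimetre at 412 nm, complete reaction gives an absorbance near 0.57. Native enzyme should give roughly half that or less. Buying 50 mg covers the class, repeats and pilots. Desalt it beforehand, measure its concentration yourself, and make the urea and cysteine fresh.

Allow 20 minutes for briefing, 30 for setting up counts, blanks and cysteine standards, 80 for measurements, and 50 for analysis and clearing up. Two pairs share each instrument in alternating 20 minute slots, with their counting tubes incubating meanwhile.

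For kinetics, start with 0.2 mM DTNB and 20 µM thiol, as either cysteine or unfolded aldolase, in the same urea buffer. Read every five to ten seconds, then take a final plateau. Plotting the natural logarithm of the remaining absorbance change against time gives the observed rate, and dividing by DTNB concentration gives the second-order constant. Native enzyme has several kinetic phases, so treat its time course as an optional extra.

Pilot the kinetics first, on the worst spectrophotometer, adjusting pH until half-times are 30 to 90 seconds. Then check that the unfolded count approaches eight, that nothing turns cloudy, and that the solutions last three hours. If urea gives low counts, try 6 M guanidinium chloride. Finally, have a colleague follow the handout against the clock, and keep their data for any pair whose run fails.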